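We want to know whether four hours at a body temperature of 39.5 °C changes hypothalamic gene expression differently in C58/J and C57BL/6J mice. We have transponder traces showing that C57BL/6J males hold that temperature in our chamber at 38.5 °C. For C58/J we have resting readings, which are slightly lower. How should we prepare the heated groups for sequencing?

Begin with heat balance. A mouse warms until it loses heat as fast as it produces it. At that plateau:

body temperature = chamber temperature + gap

The required setting is therefore 39.5 °C minus the gap at target. Because the gap depends on the animal's heat production and loss, it varies by strain. For C57BL/6J, 39.5 − 1 gives 38.5 °C. For C58/J, despite its lower resting temperature, 39.5 − 6 gives 33.5 °C. Sharing the higher setting would push C58/J beyond 40 °C, confounding strain with heat dose in your expression data.

The gap can also change with the setting, so solve the equation experimentally. Pilot two or three C58/J mice at 33.5 °C, at least three days after transponder implantation. Read every five minutes until stable, then at least every twenty. Add 0.5–1 °C only after a plateau below target, and reduce the heat near 40 °C. Agree removal criteria with your veterinarian, such as 40.5 °C or distress.

These values come from one laboratory, so collect tissue only once your own traces stay within 39–40 °C.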